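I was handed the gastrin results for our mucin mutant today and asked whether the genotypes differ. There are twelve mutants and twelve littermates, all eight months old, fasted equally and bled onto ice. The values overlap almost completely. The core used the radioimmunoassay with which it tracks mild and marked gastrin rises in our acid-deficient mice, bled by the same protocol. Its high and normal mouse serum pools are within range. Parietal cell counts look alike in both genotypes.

These numbers arise when gastrin in serum competes with labelled hormone for an antibody, so they depend on how well that antibody sees the mouse peptide. Overlapping groups would worry me if they came from a human ELISA supported only by citations, standards and human spikes. Such a kit can miss a real elevation, and I would need known high-gastrin mouse sera before believing it, with a change of assay if they failed to separate from normal.

Here, though, the assay already detects both small and large rises in our own mice under the same collection conditions. Its routine high and normal pools passed, which is all it needs. I see no reason to obtain more control animals or try another assay.

I will take natural logs, calculate mutant mean minus littermate mean with a Welch 95% interval, and exponentiate the estimate and limits. If the interval includes one, I will report no detectable difference at eight months and state how large a change remains compatible with the data. The cell counts fit that reading.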